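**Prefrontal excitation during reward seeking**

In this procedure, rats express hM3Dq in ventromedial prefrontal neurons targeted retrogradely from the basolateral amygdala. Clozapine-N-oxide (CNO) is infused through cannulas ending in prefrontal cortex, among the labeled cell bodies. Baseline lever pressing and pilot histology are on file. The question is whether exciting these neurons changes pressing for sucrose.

1. Note where the drug acts. When CNO is applied to axon terminals, hM3Dq can reduce transmission. Evidence for that is limited and labs disagree, so terminal experiments need their own synaptic recordings. Here the drug is delivered to cell bodies, where hM3Dq is excitatory, so proceed with the standard activation design.
2. Confirm excitation as usual, for example by recording depolarization or increased firing in labeled neurons during CNO application. This establishes that the receptor is functional.
3. Assign hM3Dq and reporter-only rats to CNO or vehicle. These four groups separate receptor activation from the effects of drug or expression alone.
4. Measure locomotion alongside pressing, because a general change in activity could resemble altered reward seeking.
5. Verify expression and cannula placement afterward, since the interpretation depends on reaching the intended neurons.
6. Test the receptor-by-drug interaction and report it as the effect of exciting amygdala-projecting prefrontal neurons. Those cells may have collaterals, so the result need not arise solely through the amygdala.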